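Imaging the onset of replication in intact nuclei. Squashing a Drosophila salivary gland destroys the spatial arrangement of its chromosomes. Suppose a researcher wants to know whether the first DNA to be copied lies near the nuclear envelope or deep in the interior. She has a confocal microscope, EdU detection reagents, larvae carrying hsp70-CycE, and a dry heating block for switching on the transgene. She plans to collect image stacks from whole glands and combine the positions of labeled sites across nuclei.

Combining nuclei makes sense only if they are at the same stage, and this depends above all on the pulse temperature. A routine shock at 37 °C does induce replication, but entry is slow and ragged. Every nucleus may be labeled after two or three hours, yet their stages will differ. At 35 °C, entry is compressed into about 20 minutes. The probable explanation is that 37 °C imposes a transcription block from which cells emerge unevenly. This explanation is untested, and the evidence for 35 °C is qualitative and does not define an exact optimum.

1. Select third instars on the verge of pupation. Their glands have mostly stopped endocycling but can still replicate once more.
2. Adjust the block until a probe inside a moist, ventilated tube reads 35 °C. Confine the larvae to the heated part for 30 minutes.
3. Move them to room temperature and start the clock.
4. On the first run, dissect at ten-minute intervals between 60 and 100 minutes, including unheated animals of equal stage. Expect entry to begin near 70 minutes and be essentially complete near 90. These figures apply to SuUR mutants raised at 18 °C and may shift with stock or equipment.
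5. Bathe the glands in PBS containing 4 µM EdU for 7–10 minutes, fix without delay, and detect the label.
6. Stage some glands as squashes. The earliest nuclei have faint general labeling, a few dozen bright sites in puffs and other open regions, and unlabeled compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter suggests a lingering natural S phase.
7. Prepare whole mounts at the earliest time that gives early patterns in nearly all nuclei.

Do not follow the induced round beyond about three hours. It appears to stall midway and becomes difficult to tell from natural replication. Late S phase should be imaged in unheated larvae.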